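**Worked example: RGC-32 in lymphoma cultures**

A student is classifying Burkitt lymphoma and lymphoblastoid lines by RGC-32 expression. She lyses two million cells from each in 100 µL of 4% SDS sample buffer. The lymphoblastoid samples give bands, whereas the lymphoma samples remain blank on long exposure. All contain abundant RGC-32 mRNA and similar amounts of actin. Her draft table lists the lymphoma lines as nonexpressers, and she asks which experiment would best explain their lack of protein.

The next experiment should test solubilization. RGC-32 can be underrecovered in SDS alone, enough for a low expresser to appear negative. Uniform actin gives no warning because one protein's recovery does not establish another's.

She should prepare duplicate pellets from every line and lyse one in her original buffer and one in buffer containing 300 mM NaCl. Each millilitre needs 60 µL of 5 M NaCl in place of water. Both sets receive the same sonication and heating, and equal cell equivalents go on a single blot. Whole bands should be measured below saturation and normalized to actin, since salt may alter lane shape.

Salt can expose faint bands and intensify existing ones, so her categories may become low and high. The size of the gain is not established and must be checked in her own lines. A reproducible improvement, with band identity verified by knockdown, justifies using salt for the entire panel. Only then should she pursue synthesis or degradation, using that same buffer. Lanes that stay blank should be recorded as undetectable with the methods used.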